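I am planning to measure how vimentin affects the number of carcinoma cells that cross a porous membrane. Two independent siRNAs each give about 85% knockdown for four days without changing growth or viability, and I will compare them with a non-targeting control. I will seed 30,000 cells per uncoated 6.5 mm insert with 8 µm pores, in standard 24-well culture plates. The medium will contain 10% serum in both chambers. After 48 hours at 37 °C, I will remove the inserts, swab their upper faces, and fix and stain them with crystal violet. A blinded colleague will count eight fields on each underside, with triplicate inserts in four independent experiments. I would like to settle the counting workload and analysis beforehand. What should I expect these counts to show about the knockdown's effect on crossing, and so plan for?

Vimentin supports polarity and movement in many carcinoma cells, but it also stiffens them, so losing it could slow their crawling while easing their passage through a pore. With serum on both sides, you are measuring largely undirected movement. I would lean towards less crossing, though only weakly. Unequal growth, fading knockdown and off-target effects worry me little, given your viability data, four-day window and two siRNAs, provided the assay falls within that window.

The harder question is where a cell goes after it crosses. Your stain records those attached to the underside at 48 hours. That represents crossing only if they stay there, or leave equally often in every group. Yet they have two days on an uncoated membrane, during which many will round up to divide, and beneath them is a culture surface in serum where fallen cells can settle and grow. Removing the insert leaves all those cells uncounted.

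Vimentin also influences adhesion and spreading, so I would not expect the loss necessarily to cancel between groups. Suppose 3,000 cells cross in each condition, but a tenth of the controls detach and half of the knockdown cells do. You would find 2,700 against 1,500 and report a 44% reduction in crossing where there was none. If the knockdown cells held on better, you could get the opposite error. Both siRNAs would agree, and blinding would not help. I cannot say how much your line sheds, but the present design would never show you.

I would therefore expect the underside counts alone to be ambiguous, whichever way they move, and plan to count the lower wells too. Keep each plate, spin down any floating cells, and count those together with the cells on the floor. Budget for 288 membrane fields plus 36 whole wells. Scale the fields to the full membrane area, add the lower-well count, and make that total your main outcome. Average the triplicates and compare each siRNA with its control, two-sided, across the four independent experiments.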